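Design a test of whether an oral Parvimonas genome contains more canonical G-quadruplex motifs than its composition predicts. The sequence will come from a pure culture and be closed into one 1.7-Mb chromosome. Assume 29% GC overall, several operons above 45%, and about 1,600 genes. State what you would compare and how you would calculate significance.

A good answer runs as follows. Contaminating contigs could contribute foreign motifs, but a closed chromosome from pure culture removes that worry.

More relevant is that an ingredient of the counted event is unevenly distributed. Wherever background conditions favour coincidences, a baseline lacking those conditions makes them look meaningful. Players asked to press buttons together can appear coordinated merely by both reacting quickly. Here, guanine-rich operons favour coincidental motifs, so chromosome-wide shuffling would set expectations too low and could produce false enrichment.

The null must therefore retain the kilobase-scale G-rich patches in which low-GC genomes often carry their motifs. Shuffle within non-overlapping 1-kb windows, preserving dinucleotides, and rejoin them in order. Count both strands in the original and 1,000 randomizations. Base the conclusion on p = (1 + randomizations with at least the observed count)/1,001.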